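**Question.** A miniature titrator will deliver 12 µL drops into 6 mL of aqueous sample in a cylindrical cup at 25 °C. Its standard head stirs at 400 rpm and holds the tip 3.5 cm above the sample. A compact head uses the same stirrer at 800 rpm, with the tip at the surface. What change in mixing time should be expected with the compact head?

**Model answer.** The swap alters the feed's entry as well as the agitation. Stronger currents help only once the added liquid joins them, and a free fall probably carries it there sooner.

The compact head gains speed but gives up the fall. Predicting half the mixing time could therefore be too hopeful, and shortening the wait between drops could cause overshot endpoints.

In a small, well-stirred flask of aqueous ethanol, a 3.5 cm fall is worth a five- to eightfold reduction, and doubled speed a three- to fivefold one. Weak stirring can erase the height benefit. We should therefore suspect little improvement, although this cup and solvent need their own test. Cross three heights, including 0 and 3.5 cm, with 200, 400 and 800 rpm. Film four or more indicator additions at each, and accept only differences that stand clear of the scatter.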